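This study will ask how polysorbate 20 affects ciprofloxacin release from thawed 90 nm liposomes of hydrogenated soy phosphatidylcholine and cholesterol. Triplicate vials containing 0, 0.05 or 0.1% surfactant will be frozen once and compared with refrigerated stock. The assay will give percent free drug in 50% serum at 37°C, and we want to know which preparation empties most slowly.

Most analysts would first rank thirty-minute totals, mistaking the surfactant's burst for faster release. We will instead report free drug at time zero after thawing (R0) as burst, and combine it with the thirty-minute percentage (R30) to calculate rate: 100 × (R30 − R0)/(100 − R0). Freeze-thaw should roughly halve that rate, with polysorbate 20 mainly raising R0. Vials will be frozen in liquid nitrogen at 4:1 sucrose to lipid by weight. Polysorbate 80 is no substitute, since bench experience shows lipid agglomeration despite sucrose. We will rank preparations by the calculated rate.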